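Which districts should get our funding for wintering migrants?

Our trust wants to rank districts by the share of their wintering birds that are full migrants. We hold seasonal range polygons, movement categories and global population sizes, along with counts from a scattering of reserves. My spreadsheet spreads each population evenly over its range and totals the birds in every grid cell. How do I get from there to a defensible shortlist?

Recalculate each cell's share as full migrant species divided by all species present, before you rank anything. That plain fraction usually follows the share of individuals as well as your spreadsheet would, or better. Spreading populations evenly invents local abundances, and those errors can reorder your shortlist. Leaving abundance out adds little bias unless migrants are systematically commoner or rarer than their neighbors. Support is mostly North American, so see which version agrees with your reserve counts, keeping the species fraction unless it loses. Then average cells by district and rank them.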